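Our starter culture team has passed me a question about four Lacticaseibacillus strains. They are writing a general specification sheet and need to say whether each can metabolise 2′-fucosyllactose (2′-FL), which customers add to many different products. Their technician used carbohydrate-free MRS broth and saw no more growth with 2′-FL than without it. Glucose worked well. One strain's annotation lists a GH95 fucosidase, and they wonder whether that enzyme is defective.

The sheet makes a claim about the strains, yet I only know their turbidity in one broth. Clostridia can appear inactive on 2′-FL in Reinforced Clostridial Medium and still consume it in yeast-Casitone medium. Whether lactobacilli behave similarly is uncertain, and growth on glucose cannot settle it.

My priorities are therefore a second medium and a direct look at the sugar. I will set up MRS base and yeast-Casitone with 1% 2′-FL, alongside a known user and each medium's own glucose, no-sugar and sterile controls. After 48 hours I will compare growth curve areas and acids, and chromatograph all supernatants beside 2′-FL, lactose and fucose. I need substrate loss together with added growth or fermentation to claim use. If only the reference strain touches the sugar, I will write "use not detected" and name both media.

Calling the enzyme defective is premature. Does it have a signal peptide, and is there a fucosyllactose transporter with its binding protein? I will answer both before ordering a third medium. One yes makes masking plausible, whereas two noes make a negative unsurprising.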